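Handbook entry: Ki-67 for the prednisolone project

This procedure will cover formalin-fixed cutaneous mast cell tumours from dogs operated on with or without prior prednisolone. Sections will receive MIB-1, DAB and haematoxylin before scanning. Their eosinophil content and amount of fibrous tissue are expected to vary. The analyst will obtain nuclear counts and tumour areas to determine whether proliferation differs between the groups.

1. Annotate tumour only. Ulceration, adnexa, larger vessels and lymphoid follicles contribute irrelevant nuclei.
2. Log inflammatory cells as under 1%, 1–10% or over 10% of tumour cells. Some inflammatory and reactive stromal cells stain, so unequal infiltrates could mimic a treatment effect, even in counts per area.
3. Bin nuclei by mean central DAB (0 darkest, 255 lightest), starting with strong below 70, moderate 70–120, weak 120–170 and negative above 170. Granulocytes are usually weak or unstained.
4. Review about 100 positives across a few inflamed slides, recording morphology and bin, because the software accepts any brown nucleus.
5. Keep all positives if nearly all are neoplastic. If non-tumour cells are common but rarely strong, first try adding strong nuclei per mm², which follows manual hotspot scores better than percentage does. If they are commonly strong or identification fails, try double labelling for KIT and Ki-67.
6. Label scores unreliable when inflammation exceeds 10% or reactive stroma is abundant, unless only mast cells were counted.
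7. Since exclusion may remove truly proliferative tumours, compare the groups with and without cases above 10%, and keep both results.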